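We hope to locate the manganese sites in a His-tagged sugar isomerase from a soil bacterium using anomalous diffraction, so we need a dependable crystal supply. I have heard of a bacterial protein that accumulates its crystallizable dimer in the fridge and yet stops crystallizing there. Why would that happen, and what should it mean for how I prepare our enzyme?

The growing peak probably reflects slow, reversible exchange, because isolated monomer and dimer are each reported to regenerate some of the other. Why the crystals stop is an open question. Returning monomer might interfere, or the protein might be oxidized, clipped or aggregated, which another column would not necessarily remedy.

You can plan without knowing the cause. In that protein, reportedly only the initially minor dimer crystallizes, so both taking the main peak and waiting for more dimer are poor bets. Your isomerase could favour another species.

Resolve its peaks by size exclusion, then concentrate and screen each immediately, keeping the manganese content of the buffers consistent. Snap-freeze the surplus in liquid nitrogen and test a thawed aliquot for crystals before depending on it.

If you need more dimer after a reproducible hit, set fresh replicates and hold a little of the same preparation at 4 °C for three days. Separate it and set its dimer at once, matching condition and concentration. Unless it equals the fresh dimer, grow your crystals for the metal maps from a new preparation.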